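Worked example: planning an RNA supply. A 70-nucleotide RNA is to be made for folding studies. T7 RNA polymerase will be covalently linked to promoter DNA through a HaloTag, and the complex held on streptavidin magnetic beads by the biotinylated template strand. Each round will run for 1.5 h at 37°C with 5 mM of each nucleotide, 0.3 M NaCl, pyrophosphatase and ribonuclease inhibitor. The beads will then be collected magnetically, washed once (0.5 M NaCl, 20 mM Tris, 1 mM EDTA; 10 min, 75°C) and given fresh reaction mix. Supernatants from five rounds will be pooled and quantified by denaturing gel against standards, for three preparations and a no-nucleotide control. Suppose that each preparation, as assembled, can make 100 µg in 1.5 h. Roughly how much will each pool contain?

If the beads kept their full activity, five rounds at 100 µg each would give 500 µg. That estimate depends on the polymerase surviving each wash.

Salt alone is a modest concern. The HaloTag linkage is covalent, and biotin–streptavidin binding and the DNA duplex both tolerate 0.5 M NaCl well. The temperature is what matters. T7 RNA polymerase is not thermostable and loses activity rapidly at around 50°C. Ten minutes at 75°C will unfold it essentially completely, and it will not usefully refold on cooling. The tether can keep the protein attached, but cannot keep it active, and the fresh reaction mix supplies no replacement enzyme.

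Round one takes place before any wash, so it yields the full 100 µg. Rounds two to five use inactivated polymerase and yield almost nothing, serving only to dilute the pool about fivefold. All three preparations will behave alike, and the no-nucleotide control will show no transcript. Running each round's supernatant in a separate lane would reveal the abrupt stop.

To reuse the complex, wash at room temperature or below, preferably in transcription buffer. The total could then approach 500 µg, less any gradual loss of beads or activity.

With the 75°C wash as planned, each pool will contain roughly 100 µg of RNA, virtually all from the first round.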